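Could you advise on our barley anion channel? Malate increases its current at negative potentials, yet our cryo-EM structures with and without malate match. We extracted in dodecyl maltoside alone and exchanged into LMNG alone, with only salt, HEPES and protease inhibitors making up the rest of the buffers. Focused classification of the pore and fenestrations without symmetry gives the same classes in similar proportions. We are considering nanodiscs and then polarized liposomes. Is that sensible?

Yes, go ahead. Matching structures can be an additive artifact when both samples contain cholesteryl hemisuccinate, whose succinate can occupy malate sites and apparently trap lipid-plugged states. Your protein was extracted and purified without it, so there is none to remove. You have also already looked for minority states that a consensus map would hide.

The missing bilayer and voltage are therefore reasonable next suspects, especially as your malate response appears at negative potentials.

First, reconstitute into phospholipid nanodiscs and image with and without malate. This asks whether a bilayer is sufficient, although nanodiscs cannot sustain a voltage.

Next, prepare sealed proteoliposomes, confirm that the channel is active, and establish its orientation. Generate a potential of the appropriate sign, for example with a potassium gradient and valinomycin. Check that it lasts until freezing, since an open anion channel can dissipate it. Compare polarized and unpolarized vesicles, each with and without malate, using the same classification throughout.

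For now, report that no malate-dependent change was detected in detergent at zero voltage.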